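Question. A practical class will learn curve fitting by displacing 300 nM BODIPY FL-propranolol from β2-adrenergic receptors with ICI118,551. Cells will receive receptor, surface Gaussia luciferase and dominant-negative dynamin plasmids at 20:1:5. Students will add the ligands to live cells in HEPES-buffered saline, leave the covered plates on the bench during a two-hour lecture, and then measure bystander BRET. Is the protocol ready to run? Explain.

Model answer. The obvious concern is pH drift outside the incubator, but HEPES buffers without a carbon dioxide supply. More serious is the assumption that the test compound affects only the quantity of interest. An indirect readout has other requirements, and disturbing any of them moves the result. In worms, the sulfide donor GYY4137 can seem to abolish superoxide, probably because it quenches the detecting dye on the plate.

The mechanism here differs, but BRET also has a second requirement: it depends on receptor density at the surface, besides the fraction carrying tracer. Low concentrations of ICI118,551 are known to raise the signal under these conditions, possibly by drawing more receptors to the membrane. Students would see a competitor apparently helping the tracer bind, and would obtain untrustworthy IC50 values.

The protocol is therefore not ready. Dominant-negative dynamin inhibits internalization but leaves delivery running, so it does not protect a long bench incubation. The plates should spend the two hours on ice, which gives a normal competition curve. Students should then add 5 µM native coelenterazine and promptly read the 530/480 nm ratio without washing. After subtracting the tracer-free ratio and normalizing to tracer alone, they should confirm that no low concentration reproducibly exceeds 100% before fitting.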